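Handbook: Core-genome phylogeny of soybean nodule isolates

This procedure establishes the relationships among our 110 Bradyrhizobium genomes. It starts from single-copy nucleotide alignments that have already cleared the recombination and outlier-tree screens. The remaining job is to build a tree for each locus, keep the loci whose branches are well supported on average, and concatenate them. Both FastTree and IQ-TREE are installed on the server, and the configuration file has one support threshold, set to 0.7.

1. Choose IQ-TREE, running `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1` on each locus. One threshold cannot serve both programs, because FastTree's SH-like values are much more generous than SH-aLRT values. At 0.7, FastTree may keep around nine loci in ten where IQ-TREE keeps half.
2. Take the mean over all internal branches, zeros included, and divide by 100 to match the threshold's scale.
3. Change the threshold before any FastTree run, or the filter may do almost nothing. Score roughly 50 representative loci both ways and adopt the value that best mimics IQ-TREE's selection. Check it on fresh loci, as this calibration has not been validated. Abandon FastTree if the rankings disagree badly.
4. Examine the score distribution, since a very high FastTree pass rate calls for an IQ-TREE spot check.
5. Infer the concatenated tree in IQ-TREE with model selection and several independent searches. Compare it with the tree from all screened loci, because filtering does not guarantee better accuracy.
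6. Log the program, model, threshold and proportion kept so that others can interpret the selection.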